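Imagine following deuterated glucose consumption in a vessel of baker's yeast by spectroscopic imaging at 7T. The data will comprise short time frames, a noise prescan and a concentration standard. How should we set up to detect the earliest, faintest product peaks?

Every spectrum sums nuclear signal, thermal noise and electrical pickup. Independent noise variances add, so reducing pickup lowers the floor beneath each peak. Room lighting can supply pickup, and switching off its main breaker reduces it, while merely extinguishing the lamps probably leaves some. This is known from one 7T head-coil setup, so check yours with repeated noise-only recordings. Once facilities confirm that switching is permitted and all safety systems stay available, keep that breaker off for the yeast, the prescan and, as a safeguard, the standard.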